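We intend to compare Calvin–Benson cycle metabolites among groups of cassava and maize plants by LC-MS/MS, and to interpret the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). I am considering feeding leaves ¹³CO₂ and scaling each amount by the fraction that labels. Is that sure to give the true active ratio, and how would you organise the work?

No. That scaling is the first estimate to try, but it is not established. It assumes that one pool turns over completely while the remainder takes up no label.

The labelling is still worth doing. In both crops, much of the measured SBP can stay unlabelled while other intermediates label heavily, and in cassava this can be about half after an hour. The raw ratio then exaggerates any restriction at SBPase. The cause is unknown, and neither standards nor normalisation will solve it. I would proceed as follows.

1. Analyse the profiles with SBP and again without it. Rely on the findings they share. You can keep totals for the other intermediates.
2. Take about three leaves from every group, because the unlabelled share may not cancel between groups. Hold them at growth light and temperature.
3. Supply humidified 79% N₂, 21% O₂ and 420 ppm CO₂, changing to ¹³CO₂ after 1 minute. Freeze-clamp in the light at 30 and 60 minutes.
4. Compare isotopologues of SBP, S7P and ribulose 1,5-bisphosphate with those of unlabelled controls. If all label poorly, check gas delivery and photosynthesis, and repeat.
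5. Where SBP labels like the other two, use its total.
6. Where SBP alone keeps a large unlabelled fraction, use the two times to check that labelling has levelled off. For SBP and S7P separately, take the fully unlabelled fraction at that plateau, m₀, and calculate f ≈ 1 − m₀. Use each group's own values, never published ones.
7. Calculate the estimated active ratio as (SBP × f_SBP)/(S7P × f_S7P). If there is no plateau, leave SBP out instead.

Publish the estimate beside the raw ratio with its assumption stated. For any group you cannot label, mark conclusions that depend on SBP as unvalidated.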